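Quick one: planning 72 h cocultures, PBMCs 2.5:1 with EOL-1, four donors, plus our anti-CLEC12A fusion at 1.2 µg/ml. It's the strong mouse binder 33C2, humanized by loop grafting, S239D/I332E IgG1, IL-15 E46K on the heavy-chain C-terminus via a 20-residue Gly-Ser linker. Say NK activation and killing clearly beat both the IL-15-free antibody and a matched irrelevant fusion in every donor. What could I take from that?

Loop grafting can cost affinity, so 33C2's strength as a mouse antibody doesn't guarantee that the humanized fusion binds well. Your comparison would answer that, though. If binding were lost, the construct would be just another Fc carrying IL-15 E46K and should behave like the matched irrelevant fusion. Clearly beating that control in every donor means the binding sites work well enough. The IL-15 also sits on a flexible linker at the opposite end of the antibody, where obstruction is unlikely. At roughly 7 nM, you could have lost some affinity without noticing, but that wouldn't alter the finding.

So you could conclude that the fusion drives stronger NK activation and EOL-1 killing than either control, and that both the CLEC12A-binding arms and the IL-15 contribute. The advantage over the irrelevant fusion shows the value of targeting, and the advantage over the plain antibody shows that IL-15 adds to what the enhanced Fc already achieves. That is a good result at this dose and ratio, and it justifies moving to a titration and primary AML cells.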